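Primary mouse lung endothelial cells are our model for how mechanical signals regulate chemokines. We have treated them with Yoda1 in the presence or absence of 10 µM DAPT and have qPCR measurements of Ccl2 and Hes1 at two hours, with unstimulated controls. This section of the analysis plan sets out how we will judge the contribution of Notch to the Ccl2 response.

Most analysts would begin by calling the fraction removed by DAPT the Notch contribution. That can overstate it, because this dose can also take roughly 30% off the calcium signal that Yoda1 produces. Support for that number is slim and comes from human endothelium, so mouse cells need their own check.

1. We will record fura-2 ratios under each treatment, keeping the qPCR doses and schedule. Areas above baseline will span one fixed interval, including the plateau, with the corresponding unstimulated area removed. Calcium loss equals 1 − (area with drug / area with vehicle).
2. We will add a 5 µM GI254023X arm, since inhibiting ADAM10 this way can prevent Notch1 cleavage without measurably disturbing entry. A 30-minute blot will verify the block.
3. We will silence Notch1, again checking calcium, because neither protease acts on Notch1 alone.

Ccl2 will be classed as Notch-dependent if the calcium-sparing treatments reduce its induction. An isolated, modest DAPT effect will be reported as possibly due to weaker entry. We will not subtract percentages, as transcription need not track calcium proportionally.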